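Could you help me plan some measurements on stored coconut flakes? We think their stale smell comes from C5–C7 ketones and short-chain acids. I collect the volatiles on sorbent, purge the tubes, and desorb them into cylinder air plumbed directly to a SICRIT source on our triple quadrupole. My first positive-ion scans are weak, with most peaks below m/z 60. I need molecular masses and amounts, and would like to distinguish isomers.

Add water to your carrier before assigning those peaks. In very dry air, this source can protonate through m/z 29, probably N₂H⁺. The energy released is the analyte's proton affinity minus that of nitrogen, roughly 320–350 kJ/mol for small ketones, compared with 120–150 when H₃O⁺ is the donor. Ketones then fragment almost completely without collision energy, while acids retain more MH⁺. Searching for NO⁺ adducts or matching electron-ionisation libraries would mislead you.

1. Scan a blank from about m/z 10. Ions at 29, 30 and 32 indicate dry chemistry, whereas 37 and 55 indicate water clusters. In samples, 55 can also be a ketone fragment.

2. Bubble about three quarters of the inlet flow through pure water, upstream of the source, and wait at least eight minutes. Expect mainly MH⁺ and its hydrate. Obtain masses and amounts in this mode, running standards and samples at the same constant humidity.

3. Return to dry gas without changing source settings, and let the reagent ions stabilise. Total signal may fall more than tenfold, but the fragments help with isomers. Straight-chain methyl ketones give strong 45, joined by 55 for C6–C7, while branched ones can favour 59, 41 or 43. Keep separate references for each mode.

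4. For each standard, generate MH⁺ in humid gas and fragment it in argon, starting near 20 V. Major fragments shared with the dry scan, together with a weak McLafferty ion at 58, support dissociative protonation.

5. React m/z 29 with CO₂ in the collision cell at zero collision energy. CO₂ accepts a proton from N₂H⁺ but not HCO⁺, so a product at 45 supports N₂H⁺ without excluding some HCO⁺.

The mechanism is inferred from a few compounds on one instrument, and some fragments probably form otherwise. Recheck with standards for other compound classes, intermediate humidity or different interface voltages.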